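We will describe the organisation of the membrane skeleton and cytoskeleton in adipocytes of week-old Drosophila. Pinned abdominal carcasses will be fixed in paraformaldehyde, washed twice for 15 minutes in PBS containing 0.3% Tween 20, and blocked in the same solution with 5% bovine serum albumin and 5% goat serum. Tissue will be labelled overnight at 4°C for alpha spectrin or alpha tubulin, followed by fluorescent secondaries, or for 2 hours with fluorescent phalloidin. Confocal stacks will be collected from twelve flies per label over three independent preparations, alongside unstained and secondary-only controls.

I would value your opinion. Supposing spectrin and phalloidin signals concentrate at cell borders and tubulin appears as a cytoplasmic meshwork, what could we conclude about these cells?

Border staining could arise artificially if probes failed to enter the cells, so permeabilisation deserves a look. Tween 20 at 0.3% is roughly 2.5 mM, about forty times its critical micelle concentration. It is milder than Triton X-100, but the tissue meets fresh detergent in two washes and again during blocking, so fat is unlikely to exhaust it. Damage is also unlikely to create these patterns, because the protein networks are crosslinked before detergent is added.

Adult abdominal fat body is a thin, exposed sheet with cells a few tens of micrometres across. At a rough hindered diffusion coefficient of 1 µm²/s, an antibody crosses 30 µm in around 15 minutes. Binding and cold slow this, but overnight incubation leaves a wide margin, and the much smaller phalloidin has ample time in two hours. Interior tubulin staining would itself show that antibodies reach the cytoplasm, making poor access an unconvincing explanation for peripheral spectrin.

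Geometry also matters, since lipid droplets several micrometres wide squeeze the cytoplasm into strands and could make any cytoplasmic protein look like a mesh. Confocal resolution, roughly 0.25 µm laterally, distinguishes those strands but not the width of a 25 nm microtubule. This limits fine interpretation, but crowding cannot explain why spectrin and actin favour the borders while tubulin, in the same space, does not.

With clean controls, the results would support the conclusion that these adipocytes have a cortex enriched in alpha spectrin and F-actin, consistent with a spectrin–actin membrane skeleton, and a tubulin network extending through the cytoplasm, presumably between the droplets. Distinct filaments would strengthen the identification of that network as microtubules. The protocol is adequate for this description, although separate labelling would not establish molecular association between spectrin and actin or the function of either system.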